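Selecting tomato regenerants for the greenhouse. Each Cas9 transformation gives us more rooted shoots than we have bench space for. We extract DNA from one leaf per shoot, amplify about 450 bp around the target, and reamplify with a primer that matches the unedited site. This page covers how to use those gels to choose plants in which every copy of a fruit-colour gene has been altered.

Repair of a Cas9 cut often adds or removes just one base, leaving the primer site nearly intact. Taq can amplify such alleles at 1.5 mM MgCl₂, so fully edited shoots may still give bands.

1. Gather wild-type and sequenced mutant controls, including one-base indels. Results are inconsistent between labs, so every primer pair needs checking.
2. Run an annealing gradient in ordinary mix, because 62–65 °C with 16–30 cycles can suffice.
3. Test 0.75, 0.8, 0.85, 0.9, 1.0, 1.2 and 1.5 mM MgCl₂ in parallel, because heat sometimes fails. Start from magnesium-free buffer with 200 µM dNTPs and constant template. Around 0.8–1.0 mM, indels can remain blank for 40–45 cycles.
4. Adopt a setting where wild type amplifies in triplicate and mutants never do, since slightly too little magnesium stops everything.
5. Dilute wild type into mutant DNA, because shoots can be chimeric. Low magnesium may reveal about 1%.
6. Screen under standard and selective conditions beside the controls. Pot shoots with an outer product but no selective band, and sequence them, because in-frame changes may preserve function.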